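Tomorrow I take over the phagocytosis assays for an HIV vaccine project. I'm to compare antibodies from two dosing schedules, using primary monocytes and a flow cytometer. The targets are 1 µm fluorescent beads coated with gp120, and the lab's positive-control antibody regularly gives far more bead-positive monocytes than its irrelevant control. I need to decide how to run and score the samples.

The signal arises when antibody binds gp120 on a bead, engages a monocyte's Fc receptors, and brings the bead's fluorescence into the cell. Some beads get in without specific antibody, so I have a background to subtract.

Target choice becomes a concern when monocytes are offered HIV-infected CEM-NKr cells and scored for p24. Some labs get no measurable uptake that way, though others' results differ, which is why that assay calls for a comparison with primary CD4+ T cells. My targets are beads, and our positive control already shows that these monocytes take them up specifically. I have no reason to change targets or add an experiment.

I'll incubate the beads with equal concentrations of each sample, add monocytes for our standard time, then wash, fix and acquire. Samples from both schedules will share each plate, along with the usual controls. For each sample, I'll subtract the irrelevant control's percentage of bead-positive monocytes, and then compare the two schedules on those values.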